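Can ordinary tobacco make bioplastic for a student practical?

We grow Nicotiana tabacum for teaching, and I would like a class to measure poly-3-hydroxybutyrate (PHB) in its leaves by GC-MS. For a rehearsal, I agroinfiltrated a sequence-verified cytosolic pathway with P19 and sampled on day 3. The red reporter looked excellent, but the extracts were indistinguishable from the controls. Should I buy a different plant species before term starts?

Polymer from a transient cytosolic PHB pathway can take much longer to appear than a fluorescent protein does. In Nicotiana benthamiana, leaves may contain no detectable PHB on days 3–5, just when reporters are brightest. Your blank therefore doesn't show that tobacco is unsuitable.

Rehearse again over two weeks. Mix the pathway and P19 cultures equally at the same OD600, infiltrate, and draw around the patches. Five days later, infiltrate those patches again with the same mixture grown fresh. Give pathway-free patches both doses too. Harvest thirteen days after the first dose, freeze weighed pieces of about 100 mg, and check that their PHB signal exceeds the controls and your quantification limit. Note any yellowing, but don't cut the wait short on the assumption that the polymer will kill the leaf.

That timing comes from N. benthamiana and isn't a proven optimum even there, so it needs checking in your tobacco. Add some intermediate harvests and singly infiltrated patches if you hope to simplify the practical. Until those succeed, timetable both infiltrations and the full wait.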